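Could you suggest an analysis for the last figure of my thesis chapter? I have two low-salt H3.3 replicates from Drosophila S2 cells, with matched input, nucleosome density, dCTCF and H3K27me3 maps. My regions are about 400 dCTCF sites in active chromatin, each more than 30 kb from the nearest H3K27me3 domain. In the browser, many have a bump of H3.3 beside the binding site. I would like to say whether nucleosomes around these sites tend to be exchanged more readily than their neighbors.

Most people would average H3.3 around the binding sites and treat a peak as a sign of quicker exchange, and that is the right approach for your set. The reading becomes unsafe when dCTCF sits at the border of an H3K27me3 domain, because H3.3 can be high there while incorporation of newly made histones is low. Your sites all lie more than 30 kb from such a domain, and dCTCF sites away from borders do not show that disagreement.

Normalize each replicate to input, center the windows on the dCTCF summits, and plot the mean over a few kilobases on either side. Draw nucleosome density underneath, so that readers can recognize any gap at the binding site itself. Then calculate, for every site, the difference between H3.3 on the adjacent nucleosomes and on the outer flanks, and bootstrap over sites for a confidence interval.

If the enrichment holds, write that it is consistent with higher average exchange around these sites, and state in the legend that H3.3 was your proxy.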